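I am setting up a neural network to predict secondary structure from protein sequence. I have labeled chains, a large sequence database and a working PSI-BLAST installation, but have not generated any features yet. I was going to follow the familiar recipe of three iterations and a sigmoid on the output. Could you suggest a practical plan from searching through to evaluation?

A profile describes whichever sequences went into it, and later iterations bring in remote relatives that can differ locally from your protein. Accuracy therefore may slip with every added round. Combining the first two profiles can gain you a point or two over the third.

Search whole sequences using `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, with `-out_ascii_pssm` for output. Accept thousands of hits and begin with the customary inclusion E-value of 0.001. Verify on several chains that two matrices appear, duplicating the first when a search converges early.

For every residue, concatenate both sets of 20 log-odds with its one-hot code. Leave out the percentages. Skip the sigmoid as well, since compressing strong scores may cost a little accuracy.

Support for these choices is uneven across labs, so validate the pair against each single round, and raw against transformed values, using multiple seeds and a chain-level bootstrap. If hits are often scarce, try appending round 3 on a subset. Finish with one evaluation on proteins below 25% identity to every training and validation chain.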